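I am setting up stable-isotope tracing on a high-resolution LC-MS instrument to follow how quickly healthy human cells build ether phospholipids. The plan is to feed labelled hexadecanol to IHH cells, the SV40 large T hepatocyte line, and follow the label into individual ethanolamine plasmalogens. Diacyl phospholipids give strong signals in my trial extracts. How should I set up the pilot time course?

Run the pilot in control skin fibroblasts. IHH lacks PEX7, so the PTS2-targeted enzyme that incorporates your alcohol, alkyl-DHAP synthase, never reaches peroxisomes. Expect weak plasmalogen labelling that no instrument tuning will make representative of healthy cells. If you need liver cells, first measure HepG2 plasmalogens beside the fibroblasts, because some stocks contain very little. Only one IHH stock has been characterized this way, so you can check yours by staining thiolase and catalase together. Diffuse thiolase exposes the defect, while catalase stays punctate and β-oxidation looks normal.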